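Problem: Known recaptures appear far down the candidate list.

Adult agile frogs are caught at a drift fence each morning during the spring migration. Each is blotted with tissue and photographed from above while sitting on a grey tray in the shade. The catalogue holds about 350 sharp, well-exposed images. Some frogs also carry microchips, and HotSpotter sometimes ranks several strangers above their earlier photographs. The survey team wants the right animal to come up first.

Photograph each frog briefly submerged in shallow, clean water while an assistant holds its ankles and draws the hind legs gently backwards. Keep the back upwards, and never twist or fully straighten the legs.

Even on a blotted, shaded frog, muscles and skin bumps cast shadows that the software mistakes for markings. Water largely removes these, along with gloss. The hold uncovers the leg bands that sitting hides and presents them alike at every capture.

Rinse the frog separately first, and use a plain tub of amphibian-safe water, changed whenever debris or bubbles appear. Keep fingers off the lower-leg markings. Shoot square to the back through still water, under an umbrella, without flash. Select the whole body and legs, with all images oriented alike.

If misses persist, display the matched features and see whether they lie on shadows or background. Without an assistant, photograph frogs free in water and inspect at least ten candidates. Evidence outdoors and between years is lacking, so confirm the fix with your microchipped animals.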